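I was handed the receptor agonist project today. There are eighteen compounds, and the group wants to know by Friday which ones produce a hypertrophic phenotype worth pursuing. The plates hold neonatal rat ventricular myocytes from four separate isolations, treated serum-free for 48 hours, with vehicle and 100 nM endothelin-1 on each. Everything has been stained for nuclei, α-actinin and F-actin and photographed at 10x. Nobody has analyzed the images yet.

Can I make this shortlist from pictures? I would hesitate with human iPSC-derived cardiomyocytes. Those can switch on NPPA and NPPB with no visible growth, possibly because they are flat and immature, and even proBNP staining can miss moderate responses. With them I would need qPCR on every compound before dismissing any.

These are neonatal rat cells, though, and their fiber area follows hypertrophic gene expression. The ordinary image analysis suits the question, so I'll use the plates I have.

First, I'll discard fields that are out of focus or have staining artifacts, with the treatment labels hidden. I'll also count nuclei and flag wells with substantial cell loss, because toxicity can distort shape measurements.

Second, I'll restrict the analysis to α-actinin-positive cells. Primary preparations contain fibroblasts, whose actin would otherwise count toward the result.

Third, I'll set the segmentation on control wells and keep it fixed within each isolation. Fiber area per myocyte will be my main endpoint, with staining intensity as support. I'll record whole-cell area too, although it can be less sensitive.

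Fourth, I'll check that endothelin-1 separates clearly from vehicle on each plate. I expect fiber area to rise by roughly half. If it stays flat in these cells, I should troubleshoot and repeat that plate.

Fifth, I'll divide each well's value by its plate's vehicle mean and average the replicate wells. That gives one ratio per compound per isolation, so my sample size is four, however many cells were imaged.

Finally, I'll set the cutoff from the spread among vehicle wells and calculate a confidence interval for each compound. Those clearly above the cutoff go on the shortlist, those clearly below are set aside, and those straddling it get repeated. On Friday I'll present the ranking by fiber area with representative images.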